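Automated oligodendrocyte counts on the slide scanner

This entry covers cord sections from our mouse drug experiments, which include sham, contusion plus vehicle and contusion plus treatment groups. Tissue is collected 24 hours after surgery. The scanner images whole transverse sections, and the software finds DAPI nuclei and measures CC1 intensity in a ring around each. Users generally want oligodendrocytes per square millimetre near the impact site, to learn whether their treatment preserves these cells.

Do not export the CC1-positive total as an oligodendrocyte count. By this time point, grey matter neurons near a contusion can also carry CC1 signal. The software will include them, which can inflate counts and conceal real loss.

1. Annotate grey and white matter separately, at matched distances from the epicenter. CC1 remains usable in injured white matter, and pooling mixes that count with a doubtful one.
2. Add SOX10 and NeuN channels, and require nuclear SOX10 alongside CC1 for every grey matter oligodendrocyte. This step matters most, because it supplies independent evidence of lineage.
3. Calculate f, the number of cells positive for both CC1 and NeuN divided by all CC1-positive cells, in each animal's grey matter. Do this in all three groups. Shams lack the injury-induced labelling, so they cannot validate the classifier, and a blank IgG control says nothing about which cells bind CC1.
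4. Review classified cells by eye. Large bodies with large, pale nuclei suggest neurons even without NeuN, which can fade after injury. Your estimate of f may therefore be low.
5. Recompute density per mouse using confirmed oligodendrocytes. If you also measure a target protein, score it separately in these cells and in neurons. Its pooled positive rate is f × N + (1 − f) × O, where N and O are the rates in CC1-positive neurons and true oligodendrocytes, so a change in f alone can move it.
6. Repeat the treatment comparison, and claim preservation only if it holds under the stricter definition. Report white matter separately, since it cannot establish what the grey matter cells are.
7. If restaining is impossible, limit oligodendrocyte claims to white matter. Record the injured grey matter cells as unidentified and possibly neuronal.

These steps are precautions based on limited evidence. The extent and duration of neuronal labelling are unknown, so repeat step 3 at each level and time you sample.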